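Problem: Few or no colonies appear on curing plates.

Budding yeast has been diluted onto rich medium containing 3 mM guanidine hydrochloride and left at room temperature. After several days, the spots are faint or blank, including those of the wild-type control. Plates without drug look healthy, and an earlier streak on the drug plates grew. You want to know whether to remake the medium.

Suspect the temperature first. A dose of 3 mM is almost harmless at 30°C but can block colony formation around 22°C. Diluted cells suffer more than streaks, and extra nutrients do not help.

Incubate wild type on the same batch at 30°C. If it grows normally, the medium is probably sound, and you should cure at that temperature if possible.

If you must stay cooler, no dependable dose or temperature cutoff is known. Spot dilutions of wild type and your strain on 0, 0.5, 1, 2 and 3 mM in the warmest suitable incubator. Compare colony sizes and dilution-corrected counts with the drug-free plate, and wait for late colonies. Keep the highest dose that consistently gives single colonies.

Verify that dose by passaging a prion reporter and scoring it off the drug against untreated cells. Arrested cells are not being cured. If no dose works, use transient dominant-negative Hsp104.

Do not report the poor growth as a need for Hsp104 unless a deletion strain shows it without guanidine.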